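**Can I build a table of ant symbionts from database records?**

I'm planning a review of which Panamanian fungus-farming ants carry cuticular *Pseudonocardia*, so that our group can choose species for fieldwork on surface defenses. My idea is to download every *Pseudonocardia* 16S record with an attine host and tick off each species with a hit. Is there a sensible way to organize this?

**Best answer**

Organize it by how the ants were sampled, because a host name does not establish a natural cuticular association. Trace each record to its methods and ask three things:

1. Were the workers freshly collected in the field?
2. Was the sample specifically cuticle?
3. Was the bacterium identified by sequencing?

Keep records with three yeses. Filtered like this, the literature converges on what direct field sampling finds, though some records will be hard to classify.

Whole-ant hits fail because canal zone lower attines carry *Pseudonocardia* in the gut, with little or none on their chest plates, whereas *Acromyrmex* and *Paratrachymyrmex cornetzi* have nearly identical bacteria abundantly on the plates. Captive hits fail because laboratory ants can bear bacteria missing from wild plates. In *Mycetomoellerius zeteki*, that is a recurring finding for *Amycolatopsis* and a thinly sampled one for *Pseudonocardia*.

To fill gaps, directly sequence separate plates and guts from newly emerged and foraging wild workers, with blanks. Tick only species with qualifying records, and mark the others unresolved.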